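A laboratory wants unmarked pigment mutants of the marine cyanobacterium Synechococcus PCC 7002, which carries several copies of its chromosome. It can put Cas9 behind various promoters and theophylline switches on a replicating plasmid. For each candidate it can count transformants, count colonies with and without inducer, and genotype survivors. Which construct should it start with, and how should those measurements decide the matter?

Each edited colony comes from a cell that passed two stages. It first survived uninduced Cas9, which requires low leak. It then lost every wild-type copy during induction, which requires ample Cas9.

Let S be induced colonies divided by uninduced colonies, corrected for dilution, and let F be the fraction of survivors fully edited. Edited colonies per viable cell plated are then Y = S × F.

Weakening the promoter lowers induced output along with leak, so S may approach one while F approaches zero. Meeting both requirements takes a large gap between off and on, hence a strong promoter and a tight switch.

Start with Ptrc, its 5′ UTR and constant region, plus riboswitch B. This works in Synechocystis, where PconII reportedly edits poorly and switch C is weak yet leaky. That evidence is narrow, so compare designs again in this host. Check transformant counts against a control lacking Cas9 expression, then rank by Y, starting at 0.25 mM theophylline. For curing, use PnrsB driving LVA-tagged MazF, after confirming that this host supplies the nickel regulators.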